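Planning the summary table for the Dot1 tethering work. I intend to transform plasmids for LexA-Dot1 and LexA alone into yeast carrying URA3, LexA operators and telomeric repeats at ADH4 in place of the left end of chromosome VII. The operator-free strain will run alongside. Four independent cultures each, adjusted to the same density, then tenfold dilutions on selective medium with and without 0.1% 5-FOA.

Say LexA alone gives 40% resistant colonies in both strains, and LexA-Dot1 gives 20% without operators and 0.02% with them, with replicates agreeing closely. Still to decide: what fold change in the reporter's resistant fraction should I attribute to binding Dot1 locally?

LexA-Dot1 can affect this reporter by binding at the operators or by acting throughout the nucleus, since excess Dot1 can methylate H3K79 broadly and weaken telomeric silencing without being tethered. The operator-free strain measures that second contribution. There, resistance falls from 40% to 20%, a twofold reduction. With operators, it falls from 40% to 0.02%, a 2,000-fold reduction. Crediting all of that to local binding would overstate the effect by a factor of two.

The operators, or LexA bound to them, could themselves disturb silencing. To matter, this would have to lower resistance in the operator strain carrying LexA alone. Both strains give 40% with that plasmid, so there is no appreciable effect of this kind.

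Sensitivity to 5-FOA also depends on nucleotide metabolism, so the fusion could alter survival without a corresponding change in URA3 silencing. A general effect on drug sensitivity should appear in the operator-free strain too, however, where the whole change is only twofold. That is far too small to make it a plausible explanation for a further drop of three orders of magnitude. Ordinary growth differences are accounted for by the plates without 5-FOA.

The table should report an approximately 1,000-fold reduction in the resistant fraction attributable to local tethering, calculated as (40/0.02)/(40/20), or about 3 log10 units. Because the LexA baselines are equal, this is also the direct comparison of 20% with 0.02%. The 2,000-fold total and twofold operator-independent reductions can be listed beside it. The figure describes the frequency of 5-FOA-resistant colonies and should not be presented as a fold change in URA3 transcription.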